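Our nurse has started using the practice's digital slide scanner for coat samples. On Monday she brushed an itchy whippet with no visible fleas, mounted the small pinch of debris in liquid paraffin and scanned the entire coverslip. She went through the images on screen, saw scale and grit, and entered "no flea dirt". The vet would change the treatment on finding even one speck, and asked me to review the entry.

I would repeat this with a wet-paper test alongside. A scanner still leaves someone searching for one or two fragments among debris, whereas water spreads their blood into a conspicuous halo. Ordinary microscopy can miss nearly half of detectable positive dogs, and scanning should not be assumed to do better. Brush again, avoiding bloody crusts, and halve the dry debris. Scatter half on white blotting paper, add three drops of water, dry for ten minutes, tap off the debris and look for reddish halos. Scan the remainder in paraffin. Either positive counts.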